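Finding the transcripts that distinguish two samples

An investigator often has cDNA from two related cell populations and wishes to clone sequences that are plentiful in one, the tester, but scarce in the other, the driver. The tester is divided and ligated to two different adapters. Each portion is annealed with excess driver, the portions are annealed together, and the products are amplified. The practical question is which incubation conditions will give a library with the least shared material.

Raise the polyethylene glycol (PEG) concentration between the two hybridizations. In suppression subtractive hybridization, this is what makes a long first incubation worthwhile.

During that incubation, the single-stranded concentration of an abundant fragment falls to about 1/(kt), where k is the reassociation rate constant and t is time. Waiting longer improves normalization and subtraction, but the surviving strands meet ever more rarely. Those same strands must later pair to form hybrids bearing both adapters, the only molecules that amplify exponentially. Pooling in unchanged buffer does nothing to speed them up, so a first step exceeding roughly 18 hours can yield no library. Additional PEG increases their effective concentration and restarts annealing.

The procedure has four stages.

1. Mix about 10 ng of each ligated tester separately with a 60-fold excess of driver, in 5 µl of hybridization buffer containing 5% PEG 6000–8000.
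2. Denature under oil, then incubate at 68 °C for about 45 hours.
3. Unite the portions without denaturing again and bring PEG to 15%. A pooled volume V requires V × (target − current)/(stock − target) of stock, so 10 µl takes 2.5 µl of a 55% solution.
4. Anneal for a further 24 hours, dilute, fill in the ends and perform nested suppression PCR.

Where PEG cannot be raised, limit the first incubation to about 8 hours and accept poorer enrichment.

These timings rest on narrow evidence and will shift with input, complexity, salt and PCR sensitivity. For unfamiliar material, try several durations, each with and without the increase. Confirm that product forms, then compare it with the starting cDNA by dot blot or quantitative PCR. A tester-specific marker should rise, while abundant and rare shared transcripts settle at similarly low, detectable levels. Adopt the most enriched condition that amplifies dependably.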